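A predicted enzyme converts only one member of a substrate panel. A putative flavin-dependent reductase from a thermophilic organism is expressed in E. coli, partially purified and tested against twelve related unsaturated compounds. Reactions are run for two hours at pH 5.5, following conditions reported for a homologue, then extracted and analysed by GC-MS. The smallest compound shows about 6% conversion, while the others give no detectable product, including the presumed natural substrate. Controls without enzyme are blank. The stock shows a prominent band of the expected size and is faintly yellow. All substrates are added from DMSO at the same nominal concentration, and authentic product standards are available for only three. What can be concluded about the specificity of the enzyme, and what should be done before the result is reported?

Very little can be concluded about specificity yet. With the best substrate at only 6%, slightly slower ones could fall below detection. Even that conversion may come from E. coli reductases such as NemA, so run an identically prepared empty-vector control first.

If the activity is real, the likeliest problem is a barely working assay. Faint colour despite a strong band suggests low flavin occupancy, so record a spectrum, incubate with roughly fivefold excess FMN or FAD, and desalt. NADPH and NADH decay at pH 5.5, especially when hot, so try both at pH 7 with a regeneration system. Compare 30, 50 and 65 °C in sealed vials, excluding oxygen if cofactor disappears without product forming.

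The enzyme may also be precipitating at pH 5.5, particularly if it was enriched by heating, and a gel of the stock cannot show this. Hold an aliquot under assay conditions for two hours, spin, and compare supernatant and pellet by SDS-PAGE. If it pellets, affinity-purify from unheated lysate, elute near pH 7.4 and acidify only when assembling reactions.

The smallest compound may also simply be the most soluble. Check for cloudiness and retest at 0.1 and 1 mM with constant DMSO. Spike the three standards into mock reactions to establish recovery and detection limits. For the rest, follow substrate loss against an internal standard and look for the expected mass, derivatising any involatile compounds.

Then repeat the panel with purer enzyme, in triplicate time courses, ideally alongside the homologue as a positive control. If it must be reported now, say that one compound gave about 6% conversion with a partially purified preparation and that no other products were detected under these conditions.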